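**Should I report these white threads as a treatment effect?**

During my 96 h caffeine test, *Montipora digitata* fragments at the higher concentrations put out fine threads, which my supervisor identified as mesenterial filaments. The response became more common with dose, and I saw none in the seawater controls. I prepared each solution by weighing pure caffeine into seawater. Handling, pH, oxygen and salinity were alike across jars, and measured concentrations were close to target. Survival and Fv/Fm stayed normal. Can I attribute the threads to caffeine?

You weighed the caffeine directly into seawater, so it is the only thing separating your treatments from your controls. Yes, report the ejection as a sublethal response to caffeine.

Attribution gets difficult when people deliver a poorly soluble compound in dimethylformamide. That carrier can bring out this coral's filaments by itself, even under the traditional 100 µL/L allowance, while survival, tissue, colour and photosynthesis appear fine. Those experiments need a different dosing approach or a solvent control scored for ejection. Yours contains no carrier, so there is no reason to add such a group or repeat the run.

Analyse it in the ordinary way. Tabulate the number of responding fragments out of the total at each concentration, and fit a binomial concentration–response model. Give an EC50 with its confidence interval if your range spans the halfway response. Untreated fragments do occasionally eject filaments, so avoid declaring a threshold from one low-dose responder.

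Present survival, Fv/Fm and any bleaching measurements alongside it. Their staying normal is no contradiction, because behaviour can change at concentrations that leave those endpoints untouched.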